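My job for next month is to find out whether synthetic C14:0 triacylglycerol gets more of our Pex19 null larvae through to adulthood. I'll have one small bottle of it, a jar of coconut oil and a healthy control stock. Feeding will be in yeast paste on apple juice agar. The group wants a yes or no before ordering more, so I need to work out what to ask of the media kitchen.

The agar is the part I must get right. The kitchen adds nipagin as a matter of routine, and over nipagin this synthetic fat gives these mutants no survival benefit, although it rescues them when the antifungal is absent. I could use up the bottle obtaining a false no.

Would the coconut oil tip me off? It wouldn't, because it rescues on the standard recipe anyway. I'd see about half of those larvae become adults against about a fifth on plain yeast, trust the assay and blame the bottle. I don't need to know why the masking happens to avoid it, so I'll omit nipagin from the outset.

That makes the recipe 2% agar, 2.5% sucrose and 25% apple juice. With no antifungal, I want the plates poured just before use, and I'll keep a column on my score sheet for microbial growth.

On the day, I'll work 42 g of yeast into a paste with 10 ml of tap water and split it three ways. One share stays plain, one gets 5% coconut oil, and one gets 5% synthetic fat, borrowing the oil's dose as my starting point.

The plain-fed mutants have to sit on the same agar as everyone else. Removing nipagin alone doesn't help them, but I need that baseline to credit any gain to the fat. The healthy stock gets all three diets too, which will show me whether the preparation is harmful.

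Three diets and two genotypes give six conditions. At five plates each and 25 first instars per plate, I need 375 larvae of each genotype. I'll divide adults by 25 for each plate, treat the plates as my replicates, and compare supplemented with plain-fed mutants. My answer to the group will name the medium.

I'm ordering 30 fresh plates, with "no nipagin" written at the top of the request.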